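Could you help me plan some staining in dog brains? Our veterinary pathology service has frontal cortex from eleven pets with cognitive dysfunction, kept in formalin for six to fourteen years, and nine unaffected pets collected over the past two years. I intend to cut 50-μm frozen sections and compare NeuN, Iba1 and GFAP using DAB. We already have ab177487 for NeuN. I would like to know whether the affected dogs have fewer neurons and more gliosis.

Order the mouse monoclonal Abcam ab104224 and test it beside your current antibody at both ends of your storage range. In human cortex it remains usable for up to two decades, whereas rabbit ab177487 works at a year but fails by about five. Your affected dogs could therefore appear to have lost neurons they still possess. Results vary among laboratories and may not transfer to dogs, so let your slides decide, regardless of clonality.

1. Heat sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in a boiling bath for 20 minutes, then cool on ice.
2. Quench peroxidase, permeabilize and block. Apply ab104224 at 1:5,000 for 18 hours at room temperature.
3. Detect each primary with its matching biotinylated secondary, avidin-biotin complex and nickel-DAB, keeping development time constant.
4. Keep the antibody that labels neurons throughout the oldest gray matter.
5. Find controls stored as long as your cases. Formalin weakens NeuN, Iba1 and Nissl staining and may intensify GFAP, mimicking gliosis. With no overlap in storage times, a covariate cannot reliably separate that from disease.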